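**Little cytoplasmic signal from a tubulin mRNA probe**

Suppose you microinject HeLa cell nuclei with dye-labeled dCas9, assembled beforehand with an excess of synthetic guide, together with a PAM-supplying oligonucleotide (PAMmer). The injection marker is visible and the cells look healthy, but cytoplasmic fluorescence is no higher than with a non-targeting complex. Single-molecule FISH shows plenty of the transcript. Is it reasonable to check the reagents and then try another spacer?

Yes. A good spacer can appear to fail when cells express dCas9 strongly and constitutively but make their guide from just one U6 cassette. That situation calls for extra cassettes first. Your protein arrives already loaded, so cassette number has no bearing on it.

Check that the guide is intact, that the complex assembles, and that the PAMmer matches the target site. Repeat the injection beside the non-targeting complex with identical imaging settings. If the reagents are sound and the signals remain alike, choose a new spacer with a matching PAMmer.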